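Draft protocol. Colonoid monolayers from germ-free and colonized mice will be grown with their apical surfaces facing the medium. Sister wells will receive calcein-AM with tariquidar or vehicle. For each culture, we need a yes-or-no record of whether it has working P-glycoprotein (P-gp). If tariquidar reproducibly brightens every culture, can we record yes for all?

Comments. These cultures may differ in the machinery that makes the signal, which ordinarily distorts comparisons between them. Colonization can strongly induce carboxylesterases, and these probably brighten calcein even when P-gp increases. Ranking the groups by brightness could therefore reverse their true order.

That induction may well be present here, but the protocol ranks nothing. Sister wells share their esterases, and export goes into the medium. Faster hydrolysis can reduce the response to tariquidar, but cannot create one where no pump is working. A positive result thus means yes at any esterase level, and the plan can proceed.

1. Load sister wells for the same time and subtract background.
2. Divide tariquidar fluorescence by vehicle fluorescence for each culture.
3. Record functional P-gp wherever the ratio exceeds one beyond replicate scatter.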